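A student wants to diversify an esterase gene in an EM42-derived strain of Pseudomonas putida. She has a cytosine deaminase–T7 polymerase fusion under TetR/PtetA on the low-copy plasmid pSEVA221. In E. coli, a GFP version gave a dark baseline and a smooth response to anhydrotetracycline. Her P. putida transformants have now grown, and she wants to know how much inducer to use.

Before choosing a dose, establish that the switch still works. Low copy number suggests modest leakiness at worst, but this cassette can be almost fully on in this host without inducer. Expect about 1-fold induction.

Grow the GFP version and an empty-vector control in both species, keeping the cassette and backbone identical to those of the fusion. Run cytometry at zero, one and two hours, with and without 0.5 µM anhydrotetracycline. From the medians, calculate:

Fold induction = (induced − empty)/(uninduced − empty).

The empty vector is essential because untreated cells may already be bright. Titrate only if the induced and uninduced peaks separate. Overlapping bright peaks and a ratio near one indicate constitutive expression. That is acceptable for continuous evolution, provided you assume that mutations accumulate from transformation onward. A timed pulse requires a different or retuned regulator.

The evidence for this failure is narrow, and its cause is unknown. Other Tet designs, some also named TetR/PtetA, are inducible in P. putida, so let the test of your own construct decide.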